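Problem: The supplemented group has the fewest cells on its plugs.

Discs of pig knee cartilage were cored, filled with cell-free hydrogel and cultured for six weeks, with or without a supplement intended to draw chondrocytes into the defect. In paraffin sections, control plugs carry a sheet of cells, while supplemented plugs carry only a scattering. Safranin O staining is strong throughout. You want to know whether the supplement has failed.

Likely cause: The controls may be deteriorating. Cultured cartilage sheds its thin covering, the lamina splendens, and apparently frees chondrocytes that then settle on the plug. Protecting the matrix can therefore lower counts. Safranin O can remain strong while this happens.

Remedy: Read the articular surface in every section you count.

1. Code vertical sections, including freshly fixed discs to reveal coring damage.
2. Grade the entire surface as 0 (smooth), 1 (lamina splendens lost), 2 (moderate superficial erosion) or 3 (surface completely lost).
3. Plot plug counts against grade, using one point per disc.
4. Compare groups both overall and at similar grades and culture times.

Interpretation: Crowded plugs beside eroded cartilage suggest release. Sparse plugs beside smoother cartilage suggest protection, with attraction still possible. Extra cells without extra erosion favor recruitment, although division may contribute. If the groups share hardly any grades, attraction and release cannot be separated.

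Caution: This explanation rests on an association, and laboratories report mixed findings. Check that counts follow erosion in discs from several pigs.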